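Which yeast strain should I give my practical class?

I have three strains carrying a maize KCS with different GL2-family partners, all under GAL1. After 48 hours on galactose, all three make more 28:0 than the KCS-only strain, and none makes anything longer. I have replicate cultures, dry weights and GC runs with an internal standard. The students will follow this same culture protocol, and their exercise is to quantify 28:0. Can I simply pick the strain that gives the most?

Rank the strains by 28:0 per milligram of dry cells and take the highest one that performs consistently. For each culture, divide the 28:0 peak area by the internal standard area, multiply by the amount of standard added, and divide by dry weight. Correct for relative detector response using a 28:0 methyl ester standard. Compare the means and spreads, and favor the steadier strain if two are close. Then check that a student-sized sample gives a peak within your calibration range.

Expression conditions become a concern when someone takes a profile like yours to mean that a partner cannot lengthen chains. Maize pairs can stop at 28:0 under GAL1 and still reach 30:0 with the GPD promoter on glucose for 72 hours, so that claim would require retesting. Your students will be measuring 28:0 under exactly the conditions you used, and your choice rests on no assumption about maximum length. Your data measure just what you need. Keep the plasmids and protocol, and freeze stocks of the best strain.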